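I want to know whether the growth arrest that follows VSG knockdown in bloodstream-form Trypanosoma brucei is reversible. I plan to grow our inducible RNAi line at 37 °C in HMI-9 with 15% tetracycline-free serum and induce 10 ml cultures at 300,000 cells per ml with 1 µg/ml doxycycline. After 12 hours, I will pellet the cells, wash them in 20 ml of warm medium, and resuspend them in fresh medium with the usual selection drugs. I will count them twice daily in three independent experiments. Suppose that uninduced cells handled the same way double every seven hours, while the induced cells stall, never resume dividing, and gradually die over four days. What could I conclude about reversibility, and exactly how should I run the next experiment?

You could conclude that twelve hours of induction followed by this wash is lethal. Whether the arrest is reversible depends on whether the cells ever got their VSG back.

Handling damage and inducer in the serum are unlikely explanations, since the uninduced cells thrive. Crowding would also affect those controls first. But they never saw doxycycline, so they cannot show that you removed it, and three repeats would reproduce the same carryover.

Is one wash enough? If each spin leaves 0.1 ml and you resuspend in 10 ml, about 1,000 ng/ml × (0.1/20) × (0.1/10) = 0.05 ng/ml remains. That is little, but these systems can respond to very low concentrations, and the calculation ignores lipophilic doxycycline retained by cells. Silencing could also outlast the inducer. Either way, cells capable of recovery could stall and die exactly as you describe.

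I would therefore repeat the experiment with tetracycline, which is less lipophilic, at the lowest dose that gives full arrest in a pilot titration. Induce for twelve hours, wash three times in 20 ml of warm medium, changing tubes, then incubate for an hour and wash again. Resuspend at 100,000 cells per ml with your usual drugs, alongside identically washed uninduced cells and induced cells returned to tetracycline. Count twice daily for four days in three experiments, diluting growing cultures as needed.

Add two checks. First, measure VSG mRNA against a stable reference before induction, at washout, and 6, 12, 24 and 48 hours later, to establish whether silencing lifts while the cells are still alive. Second, plate each group by limiting dilution at washout and rechallenge recovered clones with inducer, because rare RNAi escapers could mimic recovery.

If a substantial fraction regrows and arrests again on rechallenge, the arrest is reversible. If VSG mRNA recovers in living cells that never divide, that supports irreversible commitment by twelve hours. If it stays low, reversibility remains untested.

I tentatively expect some recovery with the better washout, but I am confident that counts alone cannot establish irreversibility.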